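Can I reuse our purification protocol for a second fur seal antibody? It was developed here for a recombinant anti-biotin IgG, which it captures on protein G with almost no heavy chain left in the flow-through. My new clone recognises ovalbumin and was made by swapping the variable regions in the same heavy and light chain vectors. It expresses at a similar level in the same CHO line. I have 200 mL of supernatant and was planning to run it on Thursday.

Go ahead with protein G and your existing protocol. Borrowing a resin choice becomes risky when the precedent comes from whole serum and your product is a single recombinant subclass. Serum may contain a mixture of subclasses, so its overall preference can wrongly exclude a resin that suits one of them. In that situation you would check the subclass and compare the Fc contact residues with human IgG1.

Your precedent, however, is a recombinant antibody from the same vectors. Swapping variable regions leaves the CH2–CH3 binding site unchanged, and you already have direct evidence that this Fc is captured. An alignment or a resin comparison would add little.

Clarify the harvest, stay within the column's capacity, and use your established wash and elution buffers. Neutralise the fractions promptly and exchange them into PBS. Hold on to the flow-through until your routine gel confirms recovery of the heavy chain. Finish with size exclusion and an ovalbumin binding assay, as you would for any new clone.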